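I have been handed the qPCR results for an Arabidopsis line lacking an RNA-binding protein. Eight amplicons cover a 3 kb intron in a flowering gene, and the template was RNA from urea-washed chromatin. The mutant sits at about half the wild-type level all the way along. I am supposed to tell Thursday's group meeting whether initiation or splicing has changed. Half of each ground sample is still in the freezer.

Announcing "initiation only" could miss faster splicing, because slowly degraded lariats left on chromatin add 3'-weighted signal that can cancel the nascent gradient. I will tile total RNA too and fit both ratio profiles with a lariat term, f × x/kd (retained fraction times position over degradation speed), fixing f at 1 for total RNA. First, though, I need the calibrated wild-type total RNA profile. If it rises toward the 3' end, a rising mutant/wild-type total RNA ratio suggests faster splicing. If it declines, degradation outpaces elongation, and that ratio suggests slower splicing.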